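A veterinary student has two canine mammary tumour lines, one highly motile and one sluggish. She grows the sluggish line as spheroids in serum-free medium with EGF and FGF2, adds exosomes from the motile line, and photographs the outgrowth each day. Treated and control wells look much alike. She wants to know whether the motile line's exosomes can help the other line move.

**How can matching outgrowth arise?**

The exosomes may be inactive, or the cells may have no room to respond. Every well already contains the recipients' own exosomes and strong growth factors. Such saturation is plausible but unproven, so she must test whether lowering the background reveals an effect.

**What should she set up?**

She should find a GW4869 dose, trying 10–20 µM, that lowers vesicle release per cell while preserving viability throughout the assay. She then needs four DMSO-matched groups: vehicle with plain liposomes (A), vehicle with donor exosomes (B), inhibitor with liposomes (C), and inhibitor with donor exosomes (D). Exosomes from untreated donors go in at 10 µg/mL of protein at plating and every 48 hours. The inhibitor stays present while she images daily for up to a week.

**Which comparison answers her question?**

With areas normalised to time zero, it is D − C. If D exceeds C while B resembles A, donor exosomes support migration when the recipients' supply is reduced. That does not mean they accelerate untreated cells.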